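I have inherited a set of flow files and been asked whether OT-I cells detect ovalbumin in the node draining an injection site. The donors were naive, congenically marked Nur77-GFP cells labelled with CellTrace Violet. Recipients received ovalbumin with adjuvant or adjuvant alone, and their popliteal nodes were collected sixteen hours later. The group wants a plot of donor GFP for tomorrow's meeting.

I would distrust flat GFP in expanded cells left for a week in a chronic infection. Culture carryover, infection-driven induction or signal decay might hide recognition there, and I would rely on dye dilution against parental-strain infection.

These cells, however, were naive and were collected sixteen hours after immunisation. Any induced GFP should still be strong, while division will barely have begun. I will gate the congenic donors, take median GFP per mouse, and compare ovalbumin with adjuvant alone, which also checks the reporter's specificity. The requested plot is the right one.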